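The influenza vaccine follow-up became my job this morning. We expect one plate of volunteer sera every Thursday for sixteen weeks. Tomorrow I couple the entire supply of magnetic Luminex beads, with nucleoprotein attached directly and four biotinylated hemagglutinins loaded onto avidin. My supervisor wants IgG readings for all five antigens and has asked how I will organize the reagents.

Sixteen weeks in the fridge could move those signals up or down, especially for the biotinylated hemagglutinins. The loaded beads should tolerate one freeze-thaw in our usual storage buffer, so tomorrow I will split each region into sixteen tubes plus spares, 60,000 beads apiece, and put them straight at −80°C in the dark. Each Thursday's set gets thawed once. Long-term evidence is thin, so I will check a thawed set against a refrigerated one after 24 hours, then follow each antigen with control serum on every plate.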